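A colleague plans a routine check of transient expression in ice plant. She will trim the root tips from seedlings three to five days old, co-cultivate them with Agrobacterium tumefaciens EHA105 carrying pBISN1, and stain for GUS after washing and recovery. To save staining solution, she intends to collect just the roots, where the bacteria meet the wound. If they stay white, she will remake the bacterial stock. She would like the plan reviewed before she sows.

The trimming should stay, but the sample should change. In this system, removing the root tip raises the proportion of seedlings that stain, while the roots remain unstained. Blue tissue appears chiefly in the cotyledons and less often in the hypocotyl. Her plan would discard the evidence of success and have her replacing a perfectly good stock.

Why would a cut at one end help expression at the other? It may be that wound compounds stimulate the bacteria, while the susceptibility of each tissue decides where expression occurs. It is also possible that roots take up the DNA but express too little reporter to stain. Neither explanation is settled, and she does not need to choose between them, since both leave her sampling where the signal can be detected.

Should she later change the construct or assay, she should first test equal amounts of cotyledon, hypocotyl and root from one batch, using a readout that bacteria cannot produce. For this run, she should stain cotyledons and drop the rule that white roots mean a bad stock.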